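To give brain organoids blood vessels, researchers embed them in gel droplets containing vessel cells. Tested without tissue in a still dish, dilute gel wins. In real cultures it breaks under shaking, while denser gel survives and delivers the cells to the organoid.

Plant biologists meet something similar when seeking fungal proteins that block an immune receptor. A blocker paired with the receptor does nothing visible until the receptor's trigger is supplied. In both fields, simplifying the assay removes the circumstance in which a property matters.

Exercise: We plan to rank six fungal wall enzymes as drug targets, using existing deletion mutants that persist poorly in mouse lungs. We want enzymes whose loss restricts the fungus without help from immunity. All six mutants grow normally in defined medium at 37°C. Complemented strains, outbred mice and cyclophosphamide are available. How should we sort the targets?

Solution: The evidence for normal growth comes from one simplified setting. Any function needed only under an omitted stress will look unnecessary there. The incubator corresponds to the still dish, and the shaking or trigger to a mouse's daily swing from about 36.5 to 37.8°C. A wall mutant can be healthy at 37°C yet scarcely grow at 38°C.

There is a further complication that neither analogy predicts. Cyclophosphamide can reduce core temperature by about 1°C, so it may rescue such a mutant by cooling. We would label the defect immune-dependent and discard a useful target.

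Begin with growth curves and dilution spots at 36, 37, 38 and 39°C, checking temperatures with a calibrated probe. Across three runs, flag mutants whose growth relative to the parent falls with heat and is restored by complementation. In subsequent drug experiments, record core temperatures around the clock and include treated mice warmed to match controls. Prioritise targets whose mutants still persist poorly in warmed, drug-treated mice, including heat-sensitive ones that lose their rescue on warming.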